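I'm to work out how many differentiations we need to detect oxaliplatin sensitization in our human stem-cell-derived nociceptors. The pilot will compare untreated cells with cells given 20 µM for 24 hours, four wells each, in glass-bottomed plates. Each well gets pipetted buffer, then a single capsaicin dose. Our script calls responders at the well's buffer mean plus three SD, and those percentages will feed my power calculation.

Capsaicin desensitization needn't concern me, since no cell sees it twice.

But my effect size depends on a blank being blank in both arms. If it has activity of its own, correcting for it removes real effect. I remember this from light-driven disinfection: bare plastic controls take bacteria out of suspension, probably by adhesion, so subtracting their loss shortchanges the light-activated coating.

My blank is a squirt of liquid, and oxaliplatin-treated nociceptors can respond to that mechanically. Their cutoffs would climb, capsaicin responders would vanish, and I'd size the study around a shrunken or reversed difference. More differentiations would only make the wrong answer more precise.

So the script changes first. I'll pool untreated buffer responses across experiments and fix a ceiling above their noise, below clear capsaicin peaks, at constant acquisition settings. Each well keeps its mean plus three SD unless that exceeds the ceiling, in which case the ceiling applies. Buffer responses above the ceiling get their own tally. Then I'll calculate sample size from the capped percentages.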